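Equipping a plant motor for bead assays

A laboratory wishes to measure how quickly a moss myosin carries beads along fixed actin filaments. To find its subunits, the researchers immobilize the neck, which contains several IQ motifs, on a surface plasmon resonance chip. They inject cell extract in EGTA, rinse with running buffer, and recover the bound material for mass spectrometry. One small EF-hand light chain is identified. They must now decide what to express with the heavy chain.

Assigning this chain to every motif could produce both a wrong subunit model and an artificially slow motor. A rinsed chip, like a washed pulldown, preserves the longest-lived interactions. Calmodulin may disappear before recovery even though it occupies most of the active neck under the same calcium-free conditions.

Begin by repeating the capture in 1 mM calcium and 1 mM EGTA, using a reference protein without IQ motifs. Retain hits from both, and include calmodulin even if neither reveals it. Express the heavy chain with the recovered chain and calmodulin, and add free calmodulin to purification buffers.

The most informative step is to restore chains while measuring movement. Titrate each separately and then together, taking calmodulin from 0 to about 10 µM. Fit bead speed to v = v0 + (vmax − v0)C/(EC50 + C). Here C is the concentration added, v0 is speed without it, vmax is the limiting speed, and EC50 is the midpoint. A rise suggests unfilled sites. A fall when the recovered chain joins calmodulin suggests competition, in which case that chain should come only from coexpression while calmodulin stays saturating. Improved capture is no reason to assay in calcium, which can impair motility. Supplements are dispensable when the neck is full and additions have no effect.

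Next, locate tight sites by coexpressing individual carrier-fused motifs with each candidate and looking for stoichiometric copurification. Failure proves little, because isolated motifs may bind poorly.

To count subunits, pellet the motor with actin and determine the light-chain ratio using purified standards of each. Albumin calibration of the heavy chain is unreliable, so obtain the total from complex mass, using gentle gradient crosslinking followed by size exclusion with multiangle light scattering.

Finally, verify IQ-dependent recruitment in cells, since nonnative assemblies can reach full speed. Evidence for this pattern is narrow and composition may vary among tissues, so each new myosin needs its own titrations.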